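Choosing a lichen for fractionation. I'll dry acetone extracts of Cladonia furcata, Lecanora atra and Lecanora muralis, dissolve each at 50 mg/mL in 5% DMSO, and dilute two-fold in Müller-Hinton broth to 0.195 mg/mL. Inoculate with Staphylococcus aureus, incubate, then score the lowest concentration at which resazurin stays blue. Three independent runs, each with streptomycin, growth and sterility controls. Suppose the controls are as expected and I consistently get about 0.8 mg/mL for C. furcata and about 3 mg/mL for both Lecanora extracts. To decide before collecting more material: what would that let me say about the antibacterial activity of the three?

Resazurin turns pink when metabolically active bacteria reduce it, so the lowest concentration that stays blue is the minimum inhibitory concentration (MIC). My values correspond to the 0.78 and 3.125 mg/mL wells, two dilution steps apart. A single step could be ordinary assay variation, but two steps in three independent runs, with good controls, is a credible difference.

Could the DMSO be doing some of the inhibiting? It starts at 5% and is diluted along with the extract, leaving about 0.3% at the Lecanora endpoint and 0.08% at the Cladonia endpoint. S. aureus generally needs several percent or more before growth is suppressed, so both are far too low. The Lecanora wells at 1.56 mg/mL also show growth with twice the DMSO present at the Cladonia endpoint. The solvent cannot explain either the inhibition or the ranking.

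These are growth inhibition values for crude extracts against one organism, so they reflect both the amount and the potency of the active constituents, which fractionation will separate.

I can say that all three acetone extracts inhibit this S. aureus strain, with C. furcata roughly four times as potent by extract mass, within the resolution of a two-fold series. Its activity is modest, and the two Lecanora extracts are weaker and indistinguishable from each other. C. furcata is the one to collect for fractionation.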